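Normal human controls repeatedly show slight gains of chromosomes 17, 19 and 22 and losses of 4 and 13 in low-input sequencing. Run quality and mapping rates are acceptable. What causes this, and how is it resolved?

This is almost certainly GC bias. Chromosomes 17, 19 and 22 are GC-rich, while 4 and 13 are GC-poor, so uneven amplification shifts their counts without affecting mapping rates.

To confirm it, plot depth against GC content in 500 kb to 1 Mb bins. Apply LOESS correction for GC and mappability, for example with QDNAseq, then normalise against ten or more normals prepared with the same kit, input and cycle number. A control left out of that panel should now be flat, usually without resequencing.

If the pattern persists, use fewer PCR cycles, more DNA or a low-bias polymerase such as KAPA HiFi, and avoid overheating during cleanups, which can deplete AT-rich fragments. Until the controls are flat, don't call low-level mosaicism on these chromosomes.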